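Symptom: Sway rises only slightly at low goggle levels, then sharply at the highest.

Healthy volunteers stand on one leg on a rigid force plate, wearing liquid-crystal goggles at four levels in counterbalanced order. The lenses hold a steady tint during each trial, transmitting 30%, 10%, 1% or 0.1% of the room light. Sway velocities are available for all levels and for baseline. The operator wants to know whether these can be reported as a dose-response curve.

The standard approach is to plot sway against goggle level as an ordered dose, which misleads when higher levels lengthen a strobe's dark interval and so also slow its flicker. These lenses hold a steady tint, so there is no flicker rate to change, and the standard approach is sound.

Plot percent change from baseline against log transmission, and fit a repeated-measures trend that allows curvature. A late rise is plausible, because moderately dim vision still supports balance. Report the curve as the response to reduced light.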